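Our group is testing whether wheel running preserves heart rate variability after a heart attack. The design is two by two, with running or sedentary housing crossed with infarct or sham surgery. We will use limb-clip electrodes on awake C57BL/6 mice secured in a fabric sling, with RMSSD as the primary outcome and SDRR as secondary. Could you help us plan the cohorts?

A restrained C57BL/6 mouse typically has such low variability that infarction scarcely reduces it. Your sedentary infarct group could thus resemble the shams, leaving no deficit for running to prevent. Build the experiment around C57BL/6 × 129 F1 hybrids, in which a baseline three to four times higher permits a drop of roughly 60–80%.

This pattern has not appeared in every laboratory, so check it in your sling. Take ten-minute ECGs from acclimatised hybrids and several C57BL/6, and require a severalfold separation. Repeat ten minutes after injecting atropine (0.5 mg/kg) and propranolol (1 mg/kg) intraperitoneally, which should erase it. Then confirm a deficit in a small sedentary infarct-versus-sham cohort before filling all four arms.

Base group sizes on your pilot's spread, remembering that partial protection will be smaller than the infarct effect. Use both sexes at three to six months. In both infarct arms, plan on losing about half, buying 2.5 males or two females for each survivor. Measure on postoperative days 3, 7, 14 and 28.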